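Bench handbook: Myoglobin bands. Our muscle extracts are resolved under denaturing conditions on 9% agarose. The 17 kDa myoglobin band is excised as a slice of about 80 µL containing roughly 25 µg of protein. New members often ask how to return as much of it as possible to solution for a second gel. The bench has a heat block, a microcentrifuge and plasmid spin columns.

1. Add 800 µL of 7.5 M NaI and 320 µL of 3.75 M NaCl. This yields 5 M NaI and 1 M NaCl for binding, with a suitable 0.6% agarose.
2. **Add 12 µL of fresh β-mercaptoethanol, about 1%, while the tube is still unheated.** This step matters most. Without it, as in DNA protocols, much of the protein seems to become trapped on the silica, possibly through oxidative crosslinking. Even 2% DTT in the eluent cannot substitute.
3. Adjust to just below pH 5, which somewhat improves capture of proteins this small.
4. Heat no longer than dissolving requires, then pass successive portions through one column.
5. Rinse with absolute ethanol, because aqueous washes carry protein away.
6. Elute with 20 mM Tris, pH 8, containing 0.1% SDS. Tris alone will not release it.
7. On first use, run matched fractions of input, desalted flow-through, rinse and eluate, including a thiol-free control, because the benefit is only loosely quantified. Protein absent from all the collected fractions is probably still bound, so check the reductant.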